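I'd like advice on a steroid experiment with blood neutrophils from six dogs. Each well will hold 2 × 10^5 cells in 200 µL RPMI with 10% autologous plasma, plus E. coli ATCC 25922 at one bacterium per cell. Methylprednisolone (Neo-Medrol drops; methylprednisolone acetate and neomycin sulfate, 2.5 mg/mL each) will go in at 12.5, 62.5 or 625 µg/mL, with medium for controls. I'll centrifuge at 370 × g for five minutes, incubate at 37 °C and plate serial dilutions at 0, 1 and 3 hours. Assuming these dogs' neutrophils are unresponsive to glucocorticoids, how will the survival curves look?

This assay counts surviving bacteria, so anything in the well that kills E. coli will register as neutrophil killing. Neo-Medrol contains neomycin, a rapidly bactericidal aminoglycoside, at the same concentration as the steroid. Your treated wells will therefore also receive 12.5, 62.5 or 625 µg/mL neomycin sulfate, while the controls receive none.

Could that be too little to matter? ATCC 25922 is a susceptible reference strain, inhibited by roughly a few µg/mL of neomycin. Even allowing for the sulfate's weight, your lowest dose is likely above that level and your highest is around a hundred times it or more. Ten percent plasma will offer little protection, and aminoglycosides kill well within three hours. Bacteria already engulfed will be partly sheltered from the drug, but much of the inoculum will be exposed before uptake.

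The curves will therefore separate even though the neutrophils ignore the steroid. Controls will start near 10^6 CFU/mL and show a modest fall, a plateau or net growth, depending on each dog's cells and plasma. Treated wells will fall below them in a dose-dependent way. The lowest dose should give a clear reduction by three hours, and the upper two will probably lose several logs, possibly both reaching the detection limit. At the top dose, even the time-zero count may be low because of killing during the spin and antibiotic carryover onto plates. It will look as though methylprednisolone enhances killing.

Replace the drops with an antibiotic-free, preservative-free preparation, such as methylprednisolone dissolved in a little DMSO, with matched vehicle controls and a check that the top dose stays in solution. Include wells without neutrophils at each concentration, and express survival relative to those. With that design, unresponsive neutrophils should give overlapping treated and control curves.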